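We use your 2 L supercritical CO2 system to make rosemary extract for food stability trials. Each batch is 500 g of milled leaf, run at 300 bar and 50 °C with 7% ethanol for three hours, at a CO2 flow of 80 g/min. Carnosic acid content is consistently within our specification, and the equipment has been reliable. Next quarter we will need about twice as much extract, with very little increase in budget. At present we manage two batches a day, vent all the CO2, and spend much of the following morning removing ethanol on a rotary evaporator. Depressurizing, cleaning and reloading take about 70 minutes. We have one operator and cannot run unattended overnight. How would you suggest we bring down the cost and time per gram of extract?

I'd shorten the run first, since carnosic acid usually comes out mostly early. Collect 30 minute fractions from one batch and assay them. If 90 minutes gives around 90% of the yield, three batches fit into eight hours, each using half the CO2 and ethanol.

Next, try 700 g per batch if the basket allows, packing evenly and raising flow to about 110 g/min. Together, these changes could nearly double output. Confirm that the extract still meets specification.

A second, preloaded basket will shorten changeovers. Evaporate each batch while the next runs, and reuse the ethanol after checking its water content.

If extraction proves too slow, try finer milling or 350 bar, if within your system's rating. CO2 recycling is unlikely to pay back within a quarter.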